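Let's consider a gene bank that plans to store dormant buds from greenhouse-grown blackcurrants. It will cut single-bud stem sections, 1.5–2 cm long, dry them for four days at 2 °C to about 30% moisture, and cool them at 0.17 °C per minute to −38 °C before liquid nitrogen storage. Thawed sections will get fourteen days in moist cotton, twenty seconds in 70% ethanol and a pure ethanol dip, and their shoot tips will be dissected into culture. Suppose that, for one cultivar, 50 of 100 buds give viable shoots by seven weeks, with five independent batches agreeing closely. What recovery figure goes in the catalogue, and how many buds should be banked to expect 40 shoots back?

Your 50% reflects every step, so some losses could come from drying, the fortnight in cotton, ethanol or dissection. Those could be substantial: if handling alone spared 70%, about 71% of the remainder would have survived freezing. But every bud you later withdraw faces the same steps, so the overall yield is still 50%. Unfrozen controls would help you improve the method, but are unnecessary for this figure. Cooling takes about four hours, and whatever injury it causes is likewise already counted.

Sampling uncertainty matters more for planning. Fifty out of 100 gives a 95% interval of roughly 40–60%, and the close agreement among batches argues against large additional variation.

Enter 50% recovery, defined as viable shoots at seven weeks after the complete protocol for this cultivar's greenhouse buds, with the sample size and interval. Bank 80 buds to expect 40 shoots. That is an average, with a standard deviation of about 4.5 shoots, so you would fall short nearly half the time. If 40 is a minimum, about 96 buds gives roughly 95% assurance at a true rate of 50%, and about 120 gives similar assurance even if the rate is only 40%.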